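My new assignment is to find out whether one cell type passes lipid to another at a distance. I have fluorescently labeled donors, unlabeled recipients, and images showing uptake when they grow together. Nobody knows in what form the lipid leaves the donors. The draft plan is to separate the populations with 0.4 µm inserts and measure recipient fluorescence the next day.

An insert sorts particles by size as well as separating cells, so dark recipients could simply mean that large vesicles or droplets were held back. I will therefore test conditioned medium in parallel. I'll collect it from washed donors after 24 hours, remove cells at 300 × g for five minutes, keep floating lipid, verify that it is cell-free, and apply it fresh without filtering. Uptake from this medium would show that contact is unnecessary. Negative inserts beside it would suggest a large carrier, which I would still need to isolate and image.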